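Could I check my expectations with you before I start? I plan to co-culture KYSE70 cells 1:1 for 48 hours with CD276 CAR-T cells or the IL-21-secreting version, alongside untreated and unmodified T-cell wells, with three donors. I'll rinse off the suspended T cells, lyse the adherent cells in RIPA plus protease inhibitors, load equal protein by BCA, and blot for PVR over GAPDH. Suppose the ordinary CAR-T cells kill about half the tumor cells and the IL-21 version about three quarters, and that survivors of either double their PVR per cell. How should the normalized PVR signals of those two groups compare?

I first ask whether unequal killing carries through to the blot. Equal protein loading and GAPDH normalization cancel the number of survivors, provided the lysate is mostly tumor.

What might not cancel is T cells that stay attached after rinsing. They add GAPDH with comparatively little PVR, and they weigh more heavily where fewer tumor cells remain. As a rough estimate, I'll give a T cell a fifth of a KYSE70 cell's protein and leave one behind for every five tumor cells in an untreated well. T cells then supply about 7% of the protein after half the tumor is killed and 14% after three quarters, turning a true doubling into about 1.85 and 1.7. That gap is within ordinary blot variation. For a gap of even 25%, I'd need several retained T cells per survivor in the IL-21 wells, which would be obvious under the microscope after rinsing.

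I also wonder about dying cells contributing degraded protein, but most detach and leave with the rinse.

So I'd expect about equal PVR/GAPDH in the two groups, both close to twice untreated, with the IL-21 group perhaps marginally lower. Its greater killing should show up as lower total protein yield.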